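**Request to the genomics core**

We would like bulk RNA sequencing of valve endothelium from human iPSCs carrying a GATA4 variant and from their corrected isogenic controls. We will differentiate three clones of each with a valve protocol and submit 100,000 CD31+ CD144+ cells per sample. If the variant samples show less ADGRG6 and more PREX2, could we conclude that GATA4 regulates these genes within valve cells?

**Reply**

Most reviewers would first ask about genetic background, which your isogenic controls cover.

We would ask instead whether your entry criteria admit more than one kind of cell. When they do, a signal from the unrecognized kind is attributed to the one named on the tube. Microbiome analysts face a similar inference in short bowel syndrome: a vote among several genes greatly overcalls bile acid conversion, probably because bacteria without that ability have related genes.

Here, vascular endothelium meets both criteria, and has more PREX2 and less ADGRG6 than endocardium. If the variant merely raises the vascular share of the culture, you will get your predicted result with no change inside any valve cell.

We suggest adding LEPR and CLDN5 to the live stain. Collect CD144+ LEPR+ CLDN5− cells as endocardial, collect CLDN5+ cells separately as vascular, and record the proportions for every differentiation. Please don't use NPR3 as the positive marker, as valve endothelium would go to waste. Both new antibodies must bind extracellular epitopes, and we will need unfixed vascular cells to verify CLDN5 staining. Pilot both genotypes, checking identity with other genes such as ART4 and A2M. Then compare matching fractions, and report any remaining difference as one in endocardial-enriched cells, since the gate retains both chamber and valve types.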